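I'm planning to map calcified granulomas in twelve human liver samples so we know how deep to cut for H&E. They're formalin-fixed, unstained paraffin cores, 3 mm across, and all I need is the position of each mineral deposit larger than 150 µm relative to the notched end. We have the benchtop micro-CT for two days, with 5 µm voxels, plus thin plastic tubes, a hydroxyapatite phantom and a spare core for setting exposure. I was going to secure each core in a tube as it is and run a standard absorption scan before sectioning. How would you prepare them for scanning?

A 150 µm deposit spans thirty voxels at 5 µm, and a sphere that size occupies about fourteen thousand. Even if the true resolution were three or four times worse than the voxel size, the smallest target would be comfortably resolved.

Is there enough contrast without staining? At benchtop energies, calcium phosphate attenuates several to many times more strongly than paraffin or embedded liver, so even partly mineralized deposits should stand out. Liver and wax will look similar, but you do not need to distinguish their fine structure. Iodine or phosphotungstic acid would raise the background around the mineral, and acidic treatment could dissolve some of it.

Would the wax or tube get in the way? Three millimeters of embedded tissue and a thin plastic wall transmit most of the beam. Dewaxing would gain very little while risking distortion between scanning and cutting. Trapped air appears dark, so it will not mimic calcification, and the beam deposits far too little heat to melt paraffin.

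Can the positions be carried to the microtome? The notch is a boundary with air, which is visible even when internal soft tissue contrast is poor. A secured core should move far less than 150 µm, and each target extends through about thirty 5 µm sections, leaving reasonable tolerance for error in establishing the cutting face. Beam hardening could affect density values, but would barely shift a deposit's center, so mineral calibration with the phantom is unnecessary for this purpose.

Time also looks sufficient. The diameter covers only 600 voxels, well within a typical detector, and two working days allow roughly an hour per core with several hours left for setup. Targets this large and dense should not require long averaging, and the spare core already provides for choosing the exposure.

I would give them no further preparation. Secure each core in its tube as it is, run the standard absorption scan, and measure the cutting depths from the notched end.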